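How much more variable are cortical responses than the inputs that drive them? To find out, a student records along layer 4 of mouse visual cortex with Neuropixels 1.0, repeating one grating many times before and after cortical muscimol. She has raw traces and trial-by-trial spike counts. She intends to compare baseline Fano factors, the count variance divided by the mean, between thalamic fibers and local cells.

**1. Why would grouping all strongly suppressed units as cortical distort her comparison?**

Thalamic axons can themselves slow about fivefold under cortical muscimol. Because they tend to respond more reliably, misfiling them would lower the cortical Fano factor and leave few inputs to compare.

**2. How should she form the groups?**

She should keep small, complex clusters and divide each stable unit's muscimol rate by its baseline, using only regions where cortex nearly stopped. Axons stand out by retaining perhaps 20% while neighbors retain around 2%, though no cutoff is validated. Their offset-corrected raw averages must also show a brief spike and then a second peak lasting over 1 ms on more than ten channels. Nearly silenced units with somatic waveforms form the cortical group, and conflicting cases are omitted. Selecting by Fano factor would be circular.

**3. What should she verify before trusting the difference?**

Muscimol results are mixed across labs, and incompletely inhibited cells also keep spiking. She should check that thalamic inactivation abolishes her candidates' leftover firing, then compare baseline Fano factors using confirmed axons.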